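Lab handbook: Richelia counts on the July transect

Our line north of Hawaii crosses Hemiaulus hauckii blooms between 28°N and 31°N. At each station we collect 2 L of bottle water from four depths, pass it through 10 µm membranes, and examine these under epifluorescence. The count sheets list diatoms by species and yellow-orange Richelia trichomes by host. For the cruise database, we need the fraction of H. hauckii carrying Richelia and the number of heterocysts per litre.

1. Use the filters for host counts and for orange Richelia in other diatoms. In H. hauckii here, Richelia can fluoresce red like chloroplasts and vanish against the membrane, even when nearly every host carries it.
2. Tow a net gently at each station and mount living chains in seawater on glass. This removes the filter's optical interference. Preserved material may not serve.
3. Count cells from many chains, then press the coverslip to crush them slightly and tease their contents apart, because intact cells often conceal symbionts.
4. Use optics that pass red emission. Score any trichome with a terminal heterocyst as positive, because colour is unreliable. Record colour and heterocyst number.
5. Score negatives only after dispersal, and tally unreadable cells separately, so that poor visibility does not lower prevalence.
6. Divide positives by hosts scored. Multiply this prevalence by mean heterocysts per positive host and bottle-derived hosts per litre, since tows supply only ratios.
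7. Report variation among chains and tows, and state that the ratios are assumed uniform with depth.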